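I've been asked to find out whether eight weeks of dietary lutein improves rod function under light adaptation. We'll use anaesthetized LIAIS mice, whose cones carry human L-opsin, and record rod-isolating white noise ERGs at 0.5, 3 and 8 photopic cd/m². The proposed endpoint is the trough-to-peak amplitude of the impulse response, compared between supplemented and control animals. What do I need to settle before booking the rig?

I should establish which way up the responses are before comparing diets. In this line, nominal rod responses look like flipped cone responses at around 2.5 to 10 cd/m², which covers two of my levels. An amplitude alone would conceal that. If the flip comes from rods interacting with cones, a supplement acting on cones could even pass for a rod benefit.

Not every lab gets the same result, so I'll pilot a few mice. I need duplicate rod and cone recordings at 0.5 and 8 cd/m², matched in mean luminance and chromaticity. I'll cross-correlate each with its target pigment's excitation, retain the sign, and overlay steady-background noise processed the same way.

Should a reversal repeat and clear the noise, I'll find where it begins. Sorting by polarity seems a sensible start, using signed correlation against the dimmest rod trace and the negated cone trace from the same level.

I'll list responses at noise as undetectable, display reversed ones separately, and test lutein's effect on rods only where the normal rod waveform repeats.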